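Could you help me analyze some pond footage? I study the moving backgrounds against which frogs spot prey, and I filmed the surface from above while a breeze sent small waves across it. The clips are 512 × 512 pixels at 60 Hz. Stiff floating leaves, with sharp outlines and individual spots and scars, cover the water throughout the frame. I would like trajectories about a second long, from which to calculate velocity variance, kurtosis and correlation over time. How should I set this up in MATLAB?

Start a Kanade-Lucas-Tomasi tracker with the ordinary window, three pyramid levels and a strict error check:

`tracker = vision.PointTracker('BlockSize',[31 31],'NumPyramidLevels',3,'MaxBidirectionalError',0.25);`

Pond footage needs different treatment when the picture consists of bare ripples. Those look alike and keep deforming, so the tracker can hop between them, and the remedy is a window near 129 pixels, one level and an 8-pixel tolerance. Your frame, however, is covered with stiff, individually marked leaves. The waves move them, but each keeps its appearance from one frame to the next. A huge window would blend the movements of separate leaves, and a loose tolerance would admit poor matches.

The rest is routine.

1. Choose many seed frames across each clip and run `detectMinEigenFeatures` on them. The points should land on spots, scars and leaf corners.

2. From each seed frame, track 32 frames forward and, with a freshly initialized tracker, 32 frames backward. Join the halves for points that stay valid throughout. That gives you just over a second.

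3. Play a sample with the tracks drawn on it. Confirm that points stay attached to their markings, inspect any sudden velocity spikes and record how many tracks survive.

4. Take v(t) = x(t+1) − x(t), multiplying by 60 if you want pixels per second.

5. Subtract the average velocity of all trajectories in the clip, then calculate your statistics. Avoid subtracting a separate average for each trajectory, as this makes long lags look anticorrelated.

When you write it up, describe these as image velocities of the leaves. Points with overlapping windows are not independent observations. Also mention that keeping only successful tracks tends to make variance and kurtosis somewhat low, since abrupt movements are the easiest to lose.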